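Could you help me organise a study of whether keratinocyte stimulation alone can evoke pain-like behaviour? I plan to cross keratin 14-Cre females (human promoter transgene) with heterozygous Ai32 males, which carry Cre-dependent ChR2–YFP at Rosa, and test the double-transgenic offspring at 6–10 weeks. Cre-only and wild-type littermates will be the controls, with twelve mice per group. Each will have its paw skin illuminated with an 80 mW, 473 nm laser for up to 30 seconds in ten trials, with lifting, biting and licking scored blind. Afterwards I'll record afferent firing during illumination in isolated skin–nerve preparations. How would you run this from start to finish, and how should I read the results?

I need ChR2 to end up only in the epidermis, so I'll follow it from the parents. The human K14 promoter is also active in oocytes, so a Cre mother can load her eggs with recombinase, even eggs that don't inherit the transgene. At fertilisation, that Cre meets the father's Ai32 allele and can remove its stop cassette. The deletion passes to descendant cells, where the CAG promoter drives ChR2–YFP regardless of keratin expression. I'd expect widespread or mosaic expression in many, possibly all, Ai32 offspring, including in sensory neurons.

Next I follow the light. Some passes through the thin epidermis to nerve endings, and even a minority of ChR2-positive nociceptors could drive licking. Those endings remain in the skin–nerve preparation, so firing there would seem to confirm the result. Cre-only and wild-type littermates have no ChR2 and cannot expose this problem.

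Absorbed light also becomes heat, up to 2.4 joules per trial, which could matter with a small spot. Your controls cover this, but I'd measure skin temperature and reduce the power if it rises more than a degree or two.

As planned, I'd expect strong responses that cannot be attributed to keratinocytes. I'd reverse the cross, using K14-Cre males and Ai32 females, and add Ai32-only littermates. Before testing, I'd check non-epithelial tissue for the recombined allele and confirm YFP in epidermis but not in dorsal root ganglia or cutaneous axons. Any existing Cre-negative Ai32 pups with widespread YFP would reveal maternal recombination. Then I'd run your behavioural trials with cooling intervals, record afferents, and check each animal's ganglia. Tightly locked spikes within a few milliseconds would suggest direct neuronal excitation. Slower, variable firing and behaviour above controls, with YFP-negative neurons, would support epidermal sufficiency, bearing in mind that K14-Cre also labels Merkel cells.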